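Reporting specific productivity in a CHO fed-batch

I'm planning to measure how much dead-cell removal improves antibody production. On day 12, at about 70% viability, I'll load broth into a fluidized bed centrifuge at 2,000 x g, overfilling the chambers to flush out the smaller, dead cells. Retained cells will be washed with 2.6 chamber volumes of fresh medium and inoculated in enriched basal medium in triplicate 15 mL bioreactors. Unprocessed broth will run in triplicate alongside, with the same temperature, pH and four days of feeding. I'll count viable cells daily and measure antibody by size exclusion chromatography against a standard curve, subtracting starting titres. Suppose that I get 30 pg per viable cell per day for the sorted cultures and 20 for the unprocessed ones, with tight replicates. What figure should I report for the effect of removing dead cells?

The arithmetic gives a 50% increase, but I need to ask what caused it. An unprocessed control isolates a separation only if the cells' surroundings stay essentially unchanged, as they might in a young culture. Day 12 broth is different, with accumulated ammonia, other inhibitory metabolites, high osmolality and possibly depleted nutrients. Washing with 2.6 chamber volumes removes roughly 90% or more of that liquid, and the cells then receive enriched medium. Matching the later feeds doesn't undo this difference, and fresh medium could plausibly supply much or all of the extra 10 pg.

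I also notice that sorting retains larger cells, which often secrete more each. A 5% increase in mean diameter means about 16% more volume, so this could contribute, although it is unlikely to explain everything.

I would report 30 versus 20 pg per cell per day, a 50% gain, for sorting plus washing and medium replacement. No figure for dead-cell removal alone can be extracted from this design. To get one, I'd add an arm centrifuged and washed without overfilling, confirm that it retains its dead cells, and inoculate it into the same medium at the same viable density. I'd compare the sorted cultures against that, both per cell and per viable cell volume.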